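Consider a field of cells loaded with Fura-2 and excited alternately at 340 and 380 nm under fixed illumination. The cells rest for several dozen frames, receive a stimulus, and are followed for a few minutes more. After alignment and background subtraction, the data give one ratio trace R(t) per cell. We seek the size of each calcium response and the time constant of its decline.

Write each measured signal as a calcium-dependent brightness S multiplied by an approximately exponential loss:

F340(t) = S340(t)·exp(−k340·t)

F380(t) = S380(t)·exp(−k380·t)

Division gives R(t) = Q(t)·exp(−bt), where Q = S340/S380 is the ratio we want and b = k340 − k380. Fading therefore cancels only if the rates match, which is not guaranteed. Positive b lowers peaks and shortens apparent recovery, while negative b does the reverse. No constant subtraction can undo this time-dependent factor.

To find b, we need an interval in which Q is constant. A quiet pre-stimulus period supplies one, and there R reduces to D(t) = a·exp(−bt). Fit this to the field average to limit noise. The closing frames do not qualify, since calcium often remains high and would be absorbed into b.

Because D(0)/D(t) = exp(bt), extrapolation yields

Q(t) = R(t)·D(0)/D(t).

Subtract each cell's resting mean from Q, then fit A·exp[−(t − tp)/τ] from the peak time tp to obtain amplitude A and time constant τ.

We assumed that b persists after stimulation. Unresponsive cells test this, as their corrected traces should remain horizontal.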